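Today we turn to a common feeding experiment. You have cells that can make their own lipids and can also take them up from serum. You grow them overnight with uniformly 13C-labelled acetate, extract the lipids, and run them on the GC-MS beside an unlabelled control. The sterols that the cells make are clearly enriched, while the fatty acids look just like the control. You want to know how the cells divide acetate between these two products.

Those numbers arise when newly incorporated carbon mixes with all the carbon already in a pool, which naturally contains some 13C. The instrument reports the proportion in that mixture. If fatty acids are five to ten times more abundant than sterols, equal incorporation gives them five to ten times less excess enrichment, which can vanish into the background. You might expect the bigger pool to receive more acetate and make up the difference, but it may have been filled from serum.

So begin by dividing expected tracer carbon by total pool carbon for each class. Take the first from an independent incorporation estimate and the second from a lipid assay. If the answer approaches the scatter among your unlabelled controls, switch to 14C, whose natural background is negligible.

Incubate about 10^8 cells for 16 hours in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate. Keep glucose, threonine and leucine constant, because competing nutrients can change the split. Extract the lipids and transesterify them in methanol and sulfuric acid (40:1) at 80°C for an hour. Separate the fatty acid methyl esters from the sterols by thin-layer chromatography and count each band.

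Now divide each band's dpm by the medium's dpm per nmol of total acetate, then by time and cell number. You may find similar incorporation into both classes. Remember that this is retained label, so it leaves out other precursors and carbon lost along the way.

Keep parallel 13C cultures to see which sterols are made, plotting each separately. Imported cholesterol should stay unlabelled, while labelled endogenous sterols confirm uptake. Report the fatty acid enrichment as below detection, convert the detection limit into an upper bound, and compare it with the radioactive result. That check matters, because dilution is a likely explanation that may not account for everything.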